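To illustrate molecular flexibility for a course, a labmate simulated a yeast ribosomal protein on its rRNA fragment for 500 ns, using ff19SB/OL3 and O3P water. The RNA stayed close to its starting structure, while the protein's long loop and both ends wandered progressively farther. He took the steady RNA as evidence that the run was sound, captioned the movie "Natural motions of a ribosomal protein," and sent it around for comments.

Progressive drift at the loop and termini is how O3P damage can begin with ff19SB/OL3, and the RNA may look normal meanwhile. Before keeping that caption, he should examine protein-only RMSD and look for lost structure in those segments. He should then run fixed-charge replicas, using both ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. Interface and RNA tertiary contacts need tracking throughout, since even OPC can lose them over microseconds. Experience with O3P is limited, but unraveling seen only in that water should not be presented as natural motion.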